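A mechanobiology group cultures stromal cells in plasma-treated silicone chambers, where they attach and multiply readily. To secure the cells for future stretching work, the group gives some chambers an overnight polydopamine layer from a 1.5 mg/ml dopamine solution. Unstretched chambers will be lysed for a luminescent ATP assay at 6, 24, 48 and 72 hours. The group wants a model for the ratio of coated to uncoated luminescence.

Total luminescence, after blank subtraction, is the number of cells multiplied by the signal from each. For exponential growth, write S = q × N × exp(kt), where q is signal per cell, N the number initially attached and k the growth rate.

Using c for coated and u for uncoated, the ratio is R = (qc/qu) × (Nc/Nu) × exp[(kc − ku)t].

Polydopamine leaves q about the same and raises N. Stopping there would predict a lasting advantage. However, contact with the layer also lowers k, an effect that tests of free polydopamine miss. Because this silicone already holds cells well, the head start is modest and the growth penalty compounds. R therefore crosses one at t = ln(Nc/Nu) / (ku − kc). Expect R above one for roughly 12 hours and below one over 24–72 hours.

To test this, keep cultures subconfluent and count cells by DNA in parallel chambers. Calculate q = S/count and k = ln(final count/initial count)/elapsed time. Similar q with smaller k supports slower accumulation, and EdU labeling confirms reduced division. The slowdown is not seen in every laboratory, so establish its size in a pilot.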